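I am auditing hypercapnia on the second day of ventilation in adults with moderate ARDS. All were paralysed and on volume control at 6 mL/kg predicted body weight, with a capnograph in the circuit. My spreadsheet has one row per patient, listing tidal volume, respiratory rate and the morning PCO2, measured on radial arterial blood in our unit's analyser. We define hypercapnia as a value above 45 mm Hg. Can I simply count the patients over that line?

Yes, you can count them directly. Hypercapnia gets missed when end-tidal readings stand in for blood values, since they run about 10 mm Hg low in ARDS. That is when a 10-second inspiratory hold with a 4-second exhalation is useful. Your numbers were measured in arterial blood, so the difference between breath and blood never enters them. Apply your normal checks for air bubbles and delayed analysis, keep the threshold at 45, and divide the number above it by the number with valid samples. Report that proportion with a Wilson confidence interval.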